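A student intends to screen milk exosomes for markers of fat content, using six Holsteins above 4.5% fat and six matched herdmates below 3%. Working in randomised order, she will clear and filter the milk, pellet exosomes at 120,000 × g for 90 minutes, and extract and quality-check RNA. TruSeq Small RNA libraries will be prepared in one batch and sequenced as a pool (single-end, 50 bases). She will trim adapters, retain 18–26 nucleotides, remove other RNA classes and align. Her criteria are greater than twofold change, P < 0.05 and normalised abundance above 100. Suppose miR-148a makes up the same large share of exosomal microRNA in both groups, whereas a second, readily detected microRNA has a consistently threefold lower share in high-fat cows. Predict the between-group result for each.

Small RNA read counts are imperfect measures of abundance, chiefly because TruSeq adapter ligation favours some sequences and structures over others. This can distort comparisons between different microRNAs many times over. Here, however, each microRNA is compared with itself across libraries prepared and processed together, so its capture efficiency largely cancels. Creating a false hit would require a greater than twofold bias tracking fat group, while pulling a threefold difference below the cutoff would require an opposing bias of about 1.5-fold. Neither is likely with randomised handling, one batch and pooled sequencing. The read length and size window also accommodate mature microRNAs.

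A second consideration is that sequencing measures shares, so a change in one dominant microRNA can shift all the others. Since miR-148a holds the same share in both groups, it consumes reads without creating such a shift, and the second microRNA is readily detected despite it.

Thus miR-148a should be highly abundant in both groups, with a ratio near one, and should fail the differential criteria. The second microRNA should appear at about one third of its low-fat level in high-fat cows, a log2 fold change near −1.6. Given its consistency, it should reach P < 0.05 and be selected as a candidate marker, provided its normalised abundance exceeds 100, as is likely.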